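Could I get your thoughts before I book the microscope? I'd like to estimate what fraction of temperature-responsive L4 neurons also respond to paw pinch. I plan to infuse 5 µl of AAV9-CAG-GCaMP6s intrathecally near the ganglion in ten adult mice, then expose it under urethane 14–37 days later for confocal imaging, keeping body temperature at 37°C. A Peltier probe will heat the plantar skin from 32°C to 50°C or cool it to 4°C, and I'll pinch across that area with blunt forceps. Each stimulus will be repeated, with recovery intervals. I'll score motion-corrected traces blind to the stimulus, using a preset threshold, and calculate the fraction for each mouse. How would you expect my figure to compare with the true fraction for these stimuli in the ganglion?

Your sample is set by the virus, so I'd consider tropism first. AAV9 won't label every class equally, but intrathecal delivery with CAG reaches both small and large sensory neurons. Because your denominator is temperature-responsive cells, what matters is whether it favours those that also sense pinch. As a rough illustration, a 1.5-fold preference would move a true 50% to 60%. A modest shift is possible, but a different overall picture is unlikely.

The tools also deliver unintended stimuli. The Peltier presses on the skin, and metal forceps can cool it, either of which could create apparent dual responders. Seating the probe at 32°C beforehand separates touch from temperature, and brief forceps contact should matter little, especially with tips near skin temperature.

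Finally, repeated heating and pinching can sensitise skin. Brief stimuli with your recovery intervals should limit this, and substantial sensitisation would show as recruitment across repeats.

I'd expect your figure to be a reasonable estimate of the true fraction for these stimuli, with no large built-in bias. It may run slightly low if a pinch misses a receptive field or evokes only a weak response, so cover the whole probe footprint as planned. I'd book the microscope.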